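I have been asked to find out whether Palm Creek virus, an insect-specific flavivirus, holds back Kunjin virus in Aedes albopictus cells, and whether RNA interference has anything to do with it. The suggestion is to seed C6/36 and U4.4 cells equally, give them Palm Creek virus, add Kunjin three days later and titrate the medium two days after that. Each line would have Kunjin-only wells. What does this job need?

My first concern is whether the C6/36 cells, which lack working RNAi, will still be fit to grow anything. Acute Binjari virus infection cuts their viability by more than half in about four days, and does likewise in Ago2-knockout Aag2. That probably exaggerates the block on a second virus. I can't assume Palm Creek virus behaves the same way, so I need to look. Equal seeding won't protect me, and the Kunjin-only wells never meet the first virus.

I'll begin with Palm Creek virus alone in both lines, beside uninfected wells of each, in triplicate. On days three and five I'll inspect them and run MTT assays, expressing each line's viability against its own control.

If C6/36 loses clearly more, or both fare badly, the comparison is confounded, though I still won't know what suppresses Kunjin. If both stay comparably healthy, I'll also check viability after double infection and compare intracellular Palm Creek virus loads.

I'll compare the lines only if all of that holds up. Otherwise I'll measure exclusion in RNAi-competent cells free of resident viruses and leave RNAi's role open.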